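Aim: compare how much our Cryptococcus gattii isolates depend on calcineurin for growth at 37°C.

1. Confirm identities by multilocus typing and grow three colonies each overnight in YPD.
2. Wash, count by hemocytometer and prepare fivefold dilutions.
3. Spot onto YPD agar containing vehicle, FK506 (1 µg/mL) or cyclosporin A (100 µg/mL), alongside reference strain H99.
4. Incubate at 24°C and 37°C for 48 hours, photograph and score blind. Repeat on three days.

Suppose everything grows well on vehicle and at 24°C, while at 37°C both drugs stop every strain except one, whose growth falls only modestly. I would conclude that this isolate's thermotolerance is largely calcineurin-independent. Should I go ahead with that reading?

What we would observe is growth in the presence of two drugs, so we need to see how firmly that connects to growth without calcineurin. Bad plates or a cool incubator are unlikely explanations, because H99 and the other isolates stop growing. General toxicity is addressed at 24°C, while counted inocula, separate colonies and sequence typing make a heavy spot or mistaken identity unlikely.

Using both drugs helps too. FK506 acts through FKBP12 and cyclosporin A through cyclophilin A, so losing one binding protein would not explain tolerance of both. However, both are large, hydrophobic compounds that must enter the cell and remain there at sufficient concentration. Reduced uptake, stronger efflux or more abundant calcineurin could leave enough enzyme active under either treatment. The isolate might also need only a small fraction of its normal activity at 37°C, while still depending completely on that fraction.

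Our controls cannot separate these possibilities from true independence. H99 shows that the drugs work inside H99, and growth at 24°C looks the same whether or not calcineurin is inhibited. The modest reduction at 37°C fits partial inhibition of an essential enzyme just as well as full inhibition of a mostly dispensable one. Higher doses would not settle it either, given solubility limits and off-target effects. Since calcineurin is central to high-temperature growth in pathogenic Cryptococcus, and every other isolate here appears to need it, incomplete inhibition seems the likelier explanation.

I'm fairly confident that the proposed reading risks mistaking drug tolerance for independence, so for now we should report only reduced sensitivity to both inhibitors at 37°C. The one addition is to delete the catalytic subunit gene CNA1 in this isolate, recovering transformants at 24°C, and spot the mutant beside its parent and a complemented strain. Substantial mutant growth at 37°C would support independence, whereas failure rescued by complementation would show that the isolate still needs calcineurin.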